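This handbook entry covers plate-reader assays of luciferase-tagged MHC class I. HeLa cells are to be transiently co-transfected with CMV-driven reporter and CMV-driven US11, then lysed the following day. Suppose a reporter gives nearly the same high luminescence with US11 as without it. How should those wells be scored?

1. Withhold the score, because CMV expression can leave a US11-sensitive heavy chain largely undegraded.

2. Repeat with 100%, 20% and 5% of the reporter DNA, with and without US11. Fix effector and total DNA so that only substrate input varies.

3. Compare percentage losses, since an increase on dilution reveals masking. Work at the lowest dependable signal.

4. Score a persistent reporter as resistant only when expression per cell is reduced, a sensitive reporter is degraded, and pulse-chase detects no US11-driven turnover.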